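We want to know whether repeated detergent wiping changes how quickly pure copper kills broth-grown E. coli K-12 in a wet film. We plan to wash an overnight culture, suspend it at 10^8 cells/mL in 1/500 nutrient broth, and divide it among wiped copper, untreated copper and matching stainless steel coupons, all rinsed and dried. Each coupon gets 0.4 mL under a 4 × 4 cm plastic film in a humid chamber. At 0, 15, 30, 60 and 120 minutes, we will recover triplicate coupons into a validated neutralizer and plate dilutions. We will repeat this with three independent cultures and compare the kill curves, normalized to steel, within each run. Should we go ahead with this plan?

Repeated wiping could change how readily water spreads over copper, and with an uncovered drop that would alter both contact area and drying time. Here, though, 0.4 mL under 16 square centimetres of film makes a layer about 0.25 mm deep on every coupon, and the humid chamber limits evaporation. Each surface therefore meets about 40 million cells in essentially the same geometry, so wettability is unlikely to masquerade as a change in killing.

Detergent left on the wiped coupons could injure cells directly, which untreated steel would not reveal. But rinsing removes most soluble residue, and the outer membrane of E. coli makes it fairly tolerant of traces of ordinary detergent. Anything that remains firmly attached and changes copper release, like any change in oxide or roughness, is part of the effect of wiping that we want to measure.

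The suspension matters because amino acids and peptides bind copper ions and can slow killing. Washing removes spent medium, and a 500-fold dilution leaves little broth. All three surfaces also receive the same suspension, so its composition and the cells' condition are matched within each run. Steel accounts for starvation or handling losses, and three independent cultures show whether the difference repeats.

Copper samples will carry dissolved ions into recovery, unlike steel samples, and continued killing there would exaggerate the speed of whichever surface released more. The validated neutralizer deals with that. Wiped metal might also retain cells differently, but the zero-minute coupons would reveal an initial recovery difference, and a constant fractional loss shifts a logarithmic survival curve without changing its slope. Our starting population allows several orders of magnitude of decline to be measured, while the later samples span an eightfold range of exposure times.

We can be reasonably confident that a consistent difference between the copper curves would reflect the wiping, since none of these alternatives holds up against the design. We should go ahead as planned.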